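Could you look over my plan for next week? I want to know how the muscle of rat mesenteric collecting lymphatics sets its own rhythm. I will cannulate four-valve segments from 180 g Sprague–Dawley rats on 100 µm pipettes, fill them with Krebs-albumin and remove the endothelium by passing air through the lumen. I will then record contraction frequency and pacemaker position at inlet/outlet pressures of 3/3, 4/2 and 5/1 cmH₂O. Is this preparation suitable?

Yes, it suits your question. Length becomes a concern when you want an intact endothelium to slow contractions during flow, because rat mesenteric segments with three or four valves rarely show that response at these gradients. Such work calls for two-valve segments, or luminal L-arginine if they must be long.

You are removing the endothelium, so you neither expect nor want its nitric oxide at any length. Confirm that the removal worked and that the muscle still contracts regularly, then record from your four-valve segments in ordinary Krebs-albumin as planned.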